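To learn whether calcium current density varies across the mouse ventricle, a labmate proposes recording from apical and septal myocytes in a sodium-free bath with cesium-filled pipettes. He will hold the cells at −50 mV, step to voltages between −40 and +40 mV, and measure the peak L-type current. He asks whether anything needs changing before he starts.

Cesium causes trouble when the target is the small tetrodotoxin-sensitive calcium current, recorded in sodium-free solution from around −100 mV. Sodium channels then open and let cesium out, which can conceal the calcium influx and calls for N-methyl-D-glucamine in the pipette.

This plan, however, measures L-type current from −50 mV. Sodium channels are inactivated at that holding potential, so that exit is shut, and cesium does its intended job of suppressing potassium currents. He should keep his cesium pipettes, use matching solutions for both regions, and record as proposed.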